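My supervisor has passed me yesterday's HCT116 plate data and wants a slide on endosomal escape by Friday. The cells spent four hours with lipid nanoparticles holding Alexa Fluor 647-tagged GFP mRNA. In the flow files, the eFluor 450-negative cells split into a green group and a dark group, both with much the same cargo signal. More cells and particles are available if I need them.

Cells damaged by lipid nanoparticles can show almost normal uptake with almost no expression, and eFluor 450 may call about half of them live. My dark group could be those cells. I'll back-gate it onto scatter, looking for reduced forward scatter, then repeat the treatment and stain unfixed cells with propidium iodide and Annexin V, which catch nearly all such damage. Evidence for the dye's shortfall is narrow, so I'll run it alongside. Shifted, stained cells go on the slide as damaged. Only healthy dark cells belong under possible delay or failed escape.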